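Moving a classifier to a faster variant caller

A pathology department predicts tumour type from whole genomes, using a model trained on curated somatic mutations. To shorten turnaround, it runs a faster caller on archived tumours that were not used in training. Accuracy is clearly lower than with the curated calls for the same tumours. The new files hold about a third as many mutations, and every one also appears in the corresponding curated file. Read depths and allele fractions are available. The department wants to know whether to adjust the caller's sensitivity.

Begin by establishing whether calls have been gained or lost. When a pipeline adds many false calls, a single artefact recurring in one sequence context can cause most of the damage, and it pays to test its removal before blaming general noise. Here, however, every new call belongs to the curated set. No false calls have been added, so there is no extra artefact to remove. The inputs differ through missing mutations, and an ordinary sensitivity analysis is appropriate.

1. Hold the model and feature preparation fixed, and record accuracy on both call sets. If the model subsamples mutations, average several runs so that sampling variation is not mistaken for a change.

2. For each tumour, calculate sensitivity as the number of curated mutations recovered divided by the total number of curated mutations. Check whether the newly misclassified tumours have the lowest values or the fewest remaining calls.

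3. Tabulate the missing mutations by allele fraction, read depth and genomic region. This points to the thresholds or region masks that may be excluding them.

4. Randomly thin each curated file to the size of its new counterpart, score it, and repeat. If thinning reproduces the loss, low mutation counts are a sufficient explanation. If the thinned files score better than the new files, it also matters which mutations were missed.

5. Relax the implicated settings one at a time and rescore, keeping quality filtering in place. Track calls absent from the curated set as well, because greater sensitivity can admit errors.

6. Confirm the chosen settings on tumours that played no part in tuning them.

If no setting recovers enough mutations at an acceptable error rate, the department can keep its original caller, or retrain on the faster caller's output and validate that model separately.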